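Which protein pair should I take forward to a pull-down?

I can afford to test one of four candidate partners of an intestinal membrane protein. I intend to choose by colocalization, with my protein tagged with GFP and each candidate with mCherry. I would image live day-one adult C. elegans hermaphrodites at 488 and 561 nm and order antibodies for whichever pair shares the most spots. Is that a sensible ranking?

First remove the gut's own fluorescence, which appears in both channels and fakes overlap. In adults like yours, brief fixation in 95°C water clears most of it. Timing remains a matter of trial, so start with a few seconds to a minute and cool quickly.

Heat preserves some fusions, scrambles others and rounds the lumen. Compare all five reporters, plus untagged worms, live and fixed at identical settings. For disrupted reporters, try optical separation in live worms before ranking them. Where background drops and both partners keep their brightness and pattern, judge overlap in fixed animals and order accordingly.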